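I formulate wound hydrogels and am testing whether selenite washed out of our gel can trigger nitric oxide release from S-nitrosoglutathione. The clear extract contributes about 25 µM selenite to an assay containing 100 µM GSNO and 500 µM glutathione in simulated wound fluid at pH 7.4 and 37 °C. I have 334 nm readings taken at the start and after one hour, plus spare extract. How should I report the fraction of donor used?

Rerun the assay with your spare extract before quoting a fraction. Thiol and this much selenite can form secondary products that absorb at 334 nm. The signal may drop as the donor is exhausted, then return to a plateau that suggests about half is left. Referencing to 500 nm does not cure this.

Take a donor-only spectrum, add extract followed by glutathione, and collect 250–600 nm spectra twice a minute. Glutathione reacts more slowly than cysteine, which needs about five minutes in buffer. The timing in your fluid is uncertain, so follow the whole hour.

After allowing for dilution, trace A = A334 − A500 and compute the fraction used as (A_start − A_min)/A_start. Give the time of the minimum too. Any subsequent rise makes that fraction a floor, so inspect whether the donor's band has actually disappeared. Increasing uncorrected absorbance near 480 nm exposes the products.

Also run extract with glutathione but no donor, as a diagnostic rather than a blank to subtract. Your one-hour readings are usable only if the time course shows no interference.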